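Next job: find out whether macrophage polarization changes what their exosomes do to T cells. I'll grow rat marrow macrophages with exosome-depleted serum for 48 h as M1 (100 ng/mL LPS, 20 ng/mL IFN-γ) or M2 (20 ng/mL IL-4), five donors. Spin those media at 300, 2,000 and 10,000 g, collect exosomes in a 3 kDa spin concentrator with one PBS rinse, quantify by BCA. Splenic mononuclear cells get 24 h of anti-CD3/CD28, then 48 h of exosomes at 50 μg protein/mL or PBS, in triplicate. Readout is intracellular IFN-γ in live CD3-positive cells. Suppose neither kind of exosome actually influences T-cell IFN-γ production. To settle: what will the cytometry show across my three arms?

Your stain reports IFN-γ whatever induced it, so consider what accompanies the exosomes. A 3 kDa membrane retains serum proteins, cytokines and LPS aggregates, and rinsing won't remove them. Assuming 10% serum, roughly 4 mg protein/mL, BCA will mostly measure serum, making your dose equivalent to conditioned medium diluted about 80-fold.

Before losses, that leaves roughly 0.25 ng/mL IFN-γ or IL-4, plus secreted IL-12 in the M1 preparation. The IFN-γ alone may do little, but IL-12 can stimulate activated T cells at tens of pg/mL. The IL-4 is borderline for suppression.

LPS would carry over at roughly 1 ng/mL. That is enough to stimulate macrophages and dendritic cells among your splenocytes, supplying further cytokines that promote T-cell IFN-γ.

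Even with inert exosomes, I would therefore expect the M1 arm above PBS, with M2 near or slightly below PBS, assuming secretion is blocked before staining and the response isn't saturated. This would mimic a polarization-dependent exosome effect. Purify by size-exclusion chromatography, dose by particle count and check endotoxin, since LPS can co-elute. Include identically processed cell-free polarization media and vesicle-depleted conditioned media, where persisting activity would indicate carryover.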